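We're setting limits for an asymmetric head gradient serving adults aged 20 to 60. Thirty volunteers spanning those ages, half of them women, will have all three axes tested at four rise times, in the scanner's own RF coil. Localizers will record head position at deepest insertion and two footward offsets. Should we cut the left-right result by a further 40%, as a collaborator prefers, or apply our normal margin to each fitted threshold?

People often ask about sex differences first, but your group is balanced.

Your collaborator is presumably thinking of what happens when a limit is borrowed from conditions unlike those of use. The face-stimulating left-right threshold can be some 35–40% lower in the scanner than on the bench, even when the other axes roughly agree. Outward head placement and older volunteers probably contribute, since both raise it sharply.

That error needs a mismatch between testing and use. You will measure that very axis in the scanner, at imaged positions, in people of the intended ages. A further cut would correct for a transfer you aren't making and waste gradient performance.

Take the second option. Fit each axis by logistic regression, evaluate it for your intended ages at deepest insertion, and apply your normal margin, remembering that half of people feel the median threshold.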